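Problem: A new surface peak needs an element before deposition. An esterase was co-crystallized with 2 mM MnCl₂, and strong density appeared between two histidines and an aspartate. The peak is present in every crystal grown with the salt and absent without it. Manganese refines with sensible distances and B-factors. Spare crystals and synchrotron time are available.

Cause: Such density comes from whichever metals the ligands capture. Zinc from reagents, labware or the protein generally binds more tightly than manganese and can dominate even a site that requires MnCl₂. Refinement can hide this, and a half-zinc site still gives a roughly threefold jump across the Mn edge.

Remedy: Measure the site at the zinc edge too.

1. Record emission spectra at about 12 keV from crystals grown with and without salt.
2. On one crystal, collect low-dose anomalous data at 6.50, 6.60, 9.60 and 9.70 keV. Bracket the edge of any other metal detected.
3. Calculate anomalous difference maps with common phases and resolution.
4. Compute A = f″(S) × site peak / mean sulfur peak, taking f″(S) as 0.8 for the lower pair and 0.4 for the upper.
5. Divide the rise in A within each pair by 3.4 for rough Mn and Zn occupancies, respectively.

Report a mixture if both rise. Deposit manganese alone only if adequate data show no competitor's jump, and call it provisional if such data are lacking.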